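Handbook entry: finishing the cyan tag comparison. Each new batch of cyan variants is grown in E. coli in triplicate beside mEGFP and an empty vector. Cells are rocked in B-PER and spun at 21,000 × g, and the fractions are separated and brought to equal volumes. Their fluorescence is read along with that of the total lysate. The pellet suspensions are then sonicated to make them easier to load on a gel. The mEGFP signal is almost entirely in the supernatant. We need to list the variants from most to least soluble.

Fluorescent aggregates can pass for soluble protein when sonication disperses them before the spin. Here the sonicator is used only after the fractions have been separated and read, so it cannot have moved signal between them. Analyze the readings as usual.

1. Subtract the matching empty-vector values, and confirm that readings are linear, because background and saturation distort ratios.
2. Check that supernatant (S) plus pellet (P) roughly matches the total, which guards against lost material.
3. Calculate S/(S + P) and rank on it, since this adjusts for expression level. The mEGFP result shows that lysis worked, so no repeat extraction is needed.
4. Give variants equal rank when their difference is smaller than the scatter among cultures, as such gaps may be noise.
5. Run the gel as planned, because misfolded protein may be dark.
6. Check the leaders by size-exclusion chromatography, since extractable protein need not be monomeric. Labs have had mixed results with extraction as a guide to solubility, so this also checks the ranking for your own proteins.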